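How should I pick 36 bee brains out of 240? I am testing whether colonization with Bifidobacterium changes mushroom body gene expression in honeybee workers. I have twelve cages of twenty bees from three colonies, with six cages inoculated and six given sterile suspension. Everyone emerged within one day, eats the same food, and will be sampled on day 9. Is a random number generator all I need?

Use it to collect a generous surplus, then find out which bees are nurse-like and which are forager-like. Both occur by day 8, even in dark cages, and the forager-like share can run from none to over half. This distinction can involve an order of magnitude more genes than microbiota treatment, and it is especially strong in your brain region. Small random samples can easily end up lopsided.

Weigh each body and gut, and score hypopharyngeal glands blind from 1 (degenerated) to 5 (fully developed). Keep gutted abdomens unwashed at −80°C, including some from hive nurses and returning pollen foragers. Extract for ten minutes in hexane, concentrate to about 100 µL, and run GC–MS. Divide each hydrocarbon peak by total hydrocarbon area, apply Ward clustering to Euclidean distances, and name clusters from the references. Forager-like bees should average lighter, with poorer glands.

Now check whether inoculation predicts state, using a binomial mixed model with cage nested in colony. If so, pick randomly and present adjusted and unadjusted analyses. Otherwise, balance states among your 36 and include state in the model. The gain is inferred rather than directly tested, so compare fits with and without it.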